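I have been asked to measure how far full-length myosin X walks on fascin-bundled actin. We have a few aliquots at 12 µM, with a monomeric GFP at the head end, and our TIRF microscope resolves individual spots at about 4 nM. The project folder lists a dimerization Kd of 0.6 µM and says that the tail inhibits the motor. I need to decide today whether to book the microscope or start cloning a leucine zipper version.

My first instinct is to calculate free monomer, M = (Kd/4)(√(1 + 8C/Kd) − 1), for total chain concentration C. The dimeric fraction, 1 − M/C, is about 1% at 4 nM. But that assumes the diluted sample has equilibrated. My aliquots are about 85% dimer, and those pairs take time to separate. Kd cannot tell me how long, and guessing an on-rate is too uncertain to cancel an experiment over. Nor does the tail worry me enough to stop, since an active minority will do.

So I will book the microscope. What matters most is leaving the protein concentrated until the chamber is ready, then diluting and loading at once, afresh for every chamber. At 1 mM ATP, runs should last a few seconds, so I will record 5–10 frames per second for a few minutes.

Slow dissociation is the likely reason this works for myosin X, but it is unproven. I will count runs per actin length per minute in unbleached fields as time passes, and compare with a dilution left standing before loading. Fewer runs there would support carryover.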